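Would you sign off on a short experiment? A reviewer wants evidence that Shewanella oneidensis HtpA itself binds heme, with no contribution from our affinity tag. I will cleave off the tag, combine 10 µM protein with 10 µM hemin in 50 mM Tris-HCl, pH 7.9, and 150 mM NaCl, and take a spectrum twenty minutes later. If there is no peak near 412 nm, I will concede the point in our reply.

Don't concede on that reading. Without reductant, purified HtpA needs more than four hours to show the peak, so expect a blank at twenty minutes regardless of the tag. With 5 mM dithiothreitol (DTT), the peak comes earlier and is larger, though some lag may remain.

Run the cleaved protein with and without 5 mM fresh DTT, in darkness at 20 °C. Scan immediately, at 30 minutes and hourly for six hours. Correct for buffer, then subtract hemin-only and protein-only controls aged alongside each reaction. Base your reply on those time courses.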